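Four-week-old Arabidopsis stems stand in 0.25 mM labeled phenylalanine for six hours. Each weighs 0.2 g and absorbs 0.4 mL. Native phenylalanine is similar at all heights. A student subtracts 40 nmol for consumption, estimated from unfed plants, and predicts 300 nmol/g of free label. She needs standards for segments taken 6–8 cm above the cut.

Should she trust her prediction?

No, it could be a hundredfold too high. The lignifying base appears to capture phenylalanine first, and feeding seems to accelerate consumption beyond unfed rates.

Do uniform native pools imply uniform label?

They do not. Expect roughly 20–30 times less free label above the basal 2 cm.

How should she choose standards?

She should measure basal labeled phenylalanine, divide by 20, and center there, probably spanning about 0.2–100 nmol/g. That ratio rests on limited evidence, so she should check consecutive 2 cm segments and adjust.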